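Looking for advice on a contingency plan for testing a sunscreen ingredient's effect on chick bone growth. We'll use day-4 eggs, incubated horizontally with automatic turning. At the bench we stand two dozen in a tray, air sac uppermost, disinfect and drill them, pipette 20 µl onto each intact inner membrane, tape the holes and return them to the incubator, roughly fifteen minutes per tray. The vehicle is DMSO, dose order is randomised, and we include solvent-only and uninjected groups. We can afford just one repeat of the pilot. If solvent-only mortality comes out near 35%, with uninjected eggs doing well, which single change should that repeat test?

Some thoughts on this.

If solvent-only eggs die while uninjected eggs thrive, the stock and incubator are largely cleared, but DMSO is not yet convicted. Drilling, contamination and cooling could produce the same contrast. Fifteen minutes on the bench is mild cooling, though, and disinfected, taped eggs with intact membranes should rarely suffer infection or injury on that scale. Randomising dose order protects the comparisons but would hide nothing less than a hazard shared by every dosed egg.

So I turn to the solvent. Twenty microlitres in roughly fifty millilitres is about 0.04%, which should be tolerable once mixed. Before mixing, however, it is concentrated DMSO, and it crosses membranes readily. What matters is what lies beneath the drop.

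At day four the yolk can still rotate, carrying the embryo towards the highest point. During horizontal incubation, that is under the side of the shell, away from the air sac. Standing the egg blunt end up lets the embryo and its vessels rise beneath the very membrane being dosed, and the wait in the tray probably allows enough time. An intact membrane would then look reassuring while the embryo received nearly undiluted solvent.

I could reduce the volume, but that would still put DMSO over the embryo and require a more concentrated stock. Switching to oil would alter solubility and delivery, and could impede gas exchange. Changing the position addresses the suspected cause while preserving the formulation.

I would use the repeat to test keeping the eggs horizontal throughout, delivering the same 20 µl onto the air sac membrane from the blunt end. I would include a concurrent upright solvent group for comparison and candle beforehand to confirm that each embryo is alive and clear of the site. I am moderately confident that mortality will fall substantially, although only that comparison can establish it.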